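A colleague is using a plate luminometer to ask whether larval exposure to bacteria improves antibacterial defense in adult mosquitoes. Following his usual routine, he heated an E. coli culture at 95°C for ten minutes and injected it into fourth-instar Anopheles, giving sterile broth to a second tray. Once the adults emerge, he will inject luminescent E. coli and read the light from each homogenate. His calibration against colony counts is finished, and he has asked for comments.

The readout is reasonable, but the experiment lacks the treatment most likely to work. Adults injected with dead E. coli as larvae tend to resemble wounded controls, probably because the stimulus is gone before metamorphosis ends. Equal light from his two groups would therefore say little about whether larval exposure matters.

He should start another cohort with live, nonluminescent E. coli as the main arm, giving each larva about 34,000 colony-forming units in 69 nL and confirming that dose on plates. Survivors from this injection emit no light, so they will not add to the challenge signal. A drop in load of half or more is a reasonable expectation.

He should retain both existing arms and add untreated larvae and a group given undegradable 1 µm microspheres. The role of persistence is not settled, but protection by beads and live cells alone would support it. Should both fail, he should examine his injection technique. Finally, he needs cultures and hemocyte counts from unchallenged adults to distinguish ongoing activation from true priming.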